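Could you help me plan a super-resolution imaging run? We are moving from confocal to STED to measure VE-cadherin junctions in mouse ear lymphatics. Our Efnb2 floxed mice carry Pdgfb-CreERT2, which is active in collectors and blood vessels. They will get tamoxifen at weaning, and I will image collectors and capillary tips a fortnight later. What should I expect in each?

Expect disrupted collector junctions and disorganized capillary buttons too. This driver normally spares lymphatic capillaries, so their defect is probably secondary to collector damage.

Book microscope time for tamoxifen-treated, Cre-positive control littermates, since the mutant tips cannot be assumed to show normal buttons. Image matching blind-ended capillaries in both groups with identical settings, and score them with genotypes hidden. If you later delete Efnb2 throughout the lymphatics, run this line alongside before attributing any defect to the capillary cells themselves. For this session, take your standard for normal buttons from the littermates.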